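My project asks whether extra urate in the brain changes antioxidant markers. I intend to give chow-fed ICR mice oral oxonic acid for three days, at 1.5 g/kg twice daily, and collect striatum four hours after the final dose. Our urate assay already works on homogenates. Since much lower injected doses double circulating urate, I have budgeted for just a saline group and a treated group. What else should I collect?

Collect matched plasma, and begin with a small dosing trial. Your treated animals may have essentially control-level plasma urate at harvest, because even this large oral dose appears to block uricase only partially. The injection figures cannot predict your exposure.

Use four arms: saline, oxonic acid, inosine at 1.5 g/kg per dose, and the two together. Even the pair brings plasma to just 120 µM or so, and tissue urate may stay flat. Follow plasma at approximately one, two, four and eight hours, and assay striatum at your intended harvest time. Reports conflict across laboratories, which makes this local check essential.

Move on to antioxidant markers only if striatal urate rises. Your main contrast is then the pair against oxonic acid alone, with the inosine arm showing what the precursor does independently.

If you would rather avoid inosine, potassium oxonate by itself can lift serum urate in Kunming mice at 250 mg/kg orally each day for seven days. That option needs its own brain measurements, and the associated renal injury could affect your markers.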